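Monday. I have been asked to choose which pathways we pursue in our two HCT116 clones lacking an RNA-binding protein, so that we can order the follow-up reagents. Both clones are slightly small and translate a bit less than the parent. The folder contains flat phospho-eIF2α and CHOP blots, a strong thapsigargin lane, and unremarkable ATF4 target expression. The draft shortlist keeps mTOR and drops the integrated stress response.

I can't drop it yet. Mild, chronic activation could give these same negatives, and thapsigargin only tells me we can see a big response. I need ATF4 translation itself. I'll put red fluorescence under ATF4's upstream open reading frames, with GFP on a duplicate promoter, and run flow on four days. My score is median per-cell red/GFP divided by the same-day parental vehicle median. If both clones consistently exceed 1, without GFP loss explaining it, and ISRIB and re-expression each bring them down, the pathway is active and belongs on our shortlist.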